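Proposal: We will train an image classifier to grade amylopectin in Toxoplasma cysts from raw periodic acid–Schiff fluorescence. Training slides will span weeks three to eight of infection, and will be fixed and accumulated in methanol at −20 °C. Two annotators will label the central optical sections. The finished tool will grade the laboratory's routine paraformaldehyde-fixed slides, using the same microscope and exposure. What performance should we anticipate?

Review: The tool will learn from one kind of preparation and be used on another. Any calibration absorbs the handling of its standards, so if that handling alters the signal, later samples inherit a systematic error. Testing on reserved standards misses the problem, because they share the same history.

Your standards are the methanol slides, and cysts fixed and stored that way give less fluorescence than paraformaldehyde-fixed cysts stored in buffer. Why they do is unknown. Because the pattern across infection is retained, the training set should look biologically convincing, and internal validation may be excellent. But the model will learn to call a modest brightness high. I would expect it to overgrade routine cysts, by an amount that the qualitative evidence doesn't let us predict.

Build the training collection with the brighter preparation, and make the routine slides match it exactly. There is no need to accumulate slides in alcohol to prevent leaching, since amylopectin is as insoluble as starch. As collection will take weeks, split one preparation between short and long storage to check that slide age isn't becoming a cue. Exclude methanol images from the training pool, fix all cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and bank them in PBS at 4 °C.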